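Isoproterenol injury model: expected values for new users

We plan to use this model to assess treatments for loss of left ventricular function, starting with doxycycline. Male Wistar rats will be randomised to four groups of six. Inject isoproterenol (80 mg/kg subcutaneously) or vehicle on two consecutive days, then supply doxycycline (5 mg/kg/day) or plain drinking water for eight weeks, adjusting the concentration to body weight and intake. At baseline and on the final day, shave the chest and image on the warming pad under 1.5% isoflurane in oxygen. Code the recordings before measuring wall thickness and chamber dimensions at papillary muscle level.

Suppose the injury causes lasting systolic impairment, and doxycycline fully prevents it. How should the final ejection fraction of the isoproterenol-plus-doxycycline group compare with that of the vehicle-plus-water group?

Ejection fraction depends on loading and heart rate as well as on the muscle, so the imaging conditions deserve a look. Isoflurane mildly depresses contraction and lowers afterload, and injured or treated rats might respond differently, with unequal heart rates altering filling. To change the answer, that difference would have to persist in animals whose systolic function is fully preserved and shift ejection fraction by more than the usual scatter, roughly five percentage points.

That is unlikely here. Isoproterenol and its acute tachycardia will have been gone for nearly eight weeks, and doxycycline at this dose is not expected to alter heart rate or anaesthetic sensitivity appreciably. All groups receive the same light anaesthesia with warming, and modest rate differences have little effect on ejection fraction. Heart rate can be read from the recordings to confirm this.

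The isoproterenol-plus-doxycycline group should therefore finish with about the same ejection fraction as the vehicle-plus-water group, roughly 65 to 80% depending on the calculation used, and close to its own baseline. Both should exceed the isoproterenol-plus-water group, whose deficit shows that there was an impairment to prevent.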